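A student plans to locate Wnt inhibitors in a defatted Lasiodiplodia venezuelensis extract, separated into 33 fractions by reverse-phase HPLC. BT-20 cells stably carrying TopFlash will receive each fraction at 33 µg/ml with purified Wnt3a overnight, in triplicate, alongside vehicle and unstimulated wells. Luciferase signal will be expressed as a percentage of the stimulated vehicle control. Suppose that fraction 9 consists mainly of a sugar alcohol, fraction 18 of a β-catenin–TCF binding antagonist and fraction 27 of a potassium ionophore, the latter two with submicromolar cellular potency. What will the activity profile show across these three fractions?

Let's start with what we measure: total light from a well, which needs Wnt signalling but also living cells with the energy to make luciferase.

Fraction 9 gives us roughly 0.2 mM sugar alcohol. That is negligible against medium at about 300 mOsm, so we can dismiss osmotic stress.

For the other two, assuming molecular weights of 300–1,100, we are dosing at roughly 30–100 µM, far above their cellular potencies. The antagonist in fraction 18 should shut down TCF-driven transcription. The ionophore in fraction 27 will disrupt potassium gradients and mitochondrial function overnight, suppressing protein synthesis and probably killing cells. Some such ionophores also impair Wnt signalling at the receptor level. Either route lowers the light, and dividing by the stimulated vehicle control corrects for neither.

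So we expect fraction 9 near 100%, with deep troughs at both 18 and 27, around the unstimulated level or below. Fraction 27 may approach instrument background. The profile will show two apparent Wnt inhibitors and cannot tell us which is specific. To separate them, we should titrate both into the nanomolar range alongside a constitutive luciferase and a viability assay, looking for doses where only TopFlash falls.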